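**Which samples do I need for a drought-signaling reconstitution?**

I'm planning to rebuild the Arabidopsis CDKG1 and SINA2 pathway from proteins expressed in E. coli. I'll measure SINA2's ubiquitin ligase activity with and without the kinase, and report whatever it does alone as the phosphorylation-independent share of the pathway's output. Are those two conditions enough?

No. SINA2 from E. coli is already phosphorylated, and much of its activity depends on that phosphate. CDKG1 will still boost it, but you would overstate the independent share.

Keep some as purified. Give another portion lambda phosphatase for two hours at 30 °C, beside a mock. Remove the phosphatase, then rephosphorylate some with CDKG1 and ATP, including a kinase-dead control. Compare equal amounts by phospho-Ser/Thr blot, tag blot and ligase assay. Expect signal and activity to fall sharply and then recover substantially. Use the dephosphorylated SINA2 as your baseline.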